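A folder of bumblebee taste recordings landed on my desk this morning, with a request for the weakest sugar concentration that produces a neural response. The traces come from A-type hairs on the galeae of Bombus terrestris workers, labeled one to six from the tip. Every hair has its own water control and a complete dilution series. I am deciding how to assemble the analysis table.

My table should hold just the first three hairs from each animal. Positions four to six are more active in water, and that activity is indistinguishable from the main sugar cell's. It also fades as solute is added, so a flat count could conceal sugar firing replacing water firing. Neither taking away the control count nor giving each position an offset can repair a background that moves with dose. Since this positional difference is not widely confirmed, I'll check it in the control traces and lock my selection before opening the others.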